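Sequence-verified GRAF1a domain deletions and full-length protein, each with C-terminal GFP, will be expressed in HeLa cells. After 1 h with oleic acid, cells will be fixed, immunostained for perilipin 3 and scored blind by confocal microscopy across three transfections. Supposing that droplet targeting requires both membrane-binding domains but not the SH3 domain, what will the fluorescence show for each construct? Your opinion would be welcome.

I picture the cell just before oleate arrives, with the fusion protein already made and few droplets to bind. Within minutes it starts esterifying the fatty acid, and over the hour small droplets emerge and recruit perilipin 3 from the cytosol. Diffusing GRAF1a can reach them in seconds to minutes, so an hour seems ample, and the marker suits these young droplets. A brief rinse will not undo that state. Aldehyde fixation should hold it, provided permeabilisation is gentle, for example with saponin or digitonin.

I then wonder whether the protein stays whole while it waits. If GFP were clipped off, I would see diffuse fluorescence and might mistake it for failed targeting. But most of the fusion would have to be cleaved to hide a droplet signal, because even a minority concentrated on such small surfaces should stand out. The cleavage would also have to strike the membrane-binding deletions while sparing the full-length protein and the SH3 deletion, which carry the same tag. A deletion can destabilise a protein, but near-complete, selective cleavage is unlikely when whole domains are removed. Free GFP would also tend to fill the nucleus, which these large fusions should mostly avoid. An anti-GFP blot would confirm their sizes, but I see no reason to expect a different pattern.

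I therefore expect full-length GRAF1a-GFP and the SH3 deletion to coincide with perilipin 3, appearing as puncta on the smallest droplets and rings on larger ones, over some cytoplasmic background. Constructs lacking either the BAR or the PH membrane-binding domain, or both, should be mainly diffuse in the cytoplasm, perhaps with some signal on other membranes, and show no enrichment on droplets. Perilipin 3-positive droplets should still be visible in those cells, showing that the target was present and the mutant failed to bind it.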